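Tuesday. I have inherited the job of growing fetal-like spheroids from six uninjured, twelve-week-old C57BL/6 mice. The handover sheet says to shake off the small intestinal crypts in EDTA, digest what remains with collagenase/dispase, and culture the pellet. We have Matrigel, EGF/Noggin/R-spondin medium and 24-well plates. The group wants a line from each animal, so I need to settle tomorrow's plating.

My habit is to mix pellets into Matrigel, but with this adult digest I would probably lose about four of the six lines. These cells need to attach first, and an underlay won't provide that if they are still suspended in gel. I'll set 150–200 µL Matrigel per well, add washed cells in 250 µL liquid medium, and wait one hour at 37°C. Then I'll gently remove the liquid and cover them with 100–150 µL gel. Most or all mice should yield. The evidence is narrow, so I'll plate comparison domes too.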